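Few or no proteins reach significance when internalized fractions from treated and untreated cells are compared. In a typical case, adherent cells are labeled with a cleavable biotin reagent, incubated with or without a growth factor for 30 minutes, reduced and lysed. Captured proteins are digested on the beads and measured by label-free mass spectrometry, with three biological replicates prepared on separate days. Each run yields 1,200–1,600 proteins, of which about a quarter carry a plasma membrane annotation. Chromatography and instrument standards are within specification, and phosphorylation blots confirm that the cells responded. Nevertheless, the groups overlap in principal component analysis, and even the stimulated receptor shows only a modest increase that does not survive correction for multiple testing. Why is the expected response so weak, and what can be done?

Most likely, background in the captured fraction is compressing the differences. Only a small share of most surface proteins is internalized, so even modest carryover can rival the signal. The causes to consider, in order, are these:

- Surface biotin survives reduction. Use three 15-minute incubations at 4 °C with fresh 100 mM MesNa at pH 8.6, then quench with 20 mM iodoacetamide before lysis. If too much remains, mask it on intact cells with 25–50 µg/mL free streptavidin for 30 minutes on ice. Wash well, or the excess will mask internalized biotin at lysis.
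- Unlabeled proteins stick to the beads, and on-bead digestion measures them all. Wash with 1% SDS, 1 M NaCl, 0.1 M sodium carbonate and 2 M urea. Then elute with 50 mM DTT, which leaves streptavidin and endogenously biotinylated proteins largely behind, and alkylate and digest by SP3 or S-Trap.
- Thirty minutes misses the peak. Recycled receptor loses its label during stripping, and degradation may have begun. Blot a time course at 5, 10, 15 and 30 minutes.
- Day-to-day variation overwhelms three replicates. If samples cluster by preparation day, include day as a blocking factor in limma, which may rescue the existing data. Also check that imputation is not flattening the receptor's response.

The quickest way to distinguish these is a pilot with unlabeled cells, labeled cells kept cold and stripped, and labeled cells left unstripped, alongside the usual pair. If unlabeled cells give intensities approaching the experimental samples, improve the washes. If the cold, stripped sample gives a sizable share of the warmed, stripped receptor signal, improve the reduction, then try masking. Residual label varies between labs and masking may not always help, so check that it lowers this control while preserving internalized signal. If both controls are clean, look at timing. Signal loss in an additional warmed, unstripped sample points to degradation.

Once the receptor shows a clear increase by blot, repeat with five or six paired replicates. Subtract an identically processed cold, stripped control peptide by peptide before calculating ratios, and test only proteins enriched over the controls. Expect a short hit list, since most uptake is constitutive. If ratios remain noisy, use data-independent acquisition or targeted measurement, or switch to SILAC and mix lysates before capture to cancel pulldown variation.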